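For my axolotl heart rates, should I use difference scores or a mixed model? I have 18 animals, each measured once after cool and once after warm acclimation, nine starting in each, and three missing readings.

Use a mixed model, mainly because it keeps the animals with only one reading. In R, with lmerTest, fit rate ~ temperature + period + (1 | animal), where period is first or second measurement. Report the temperature effect with its confidence interval, using Kenward-Roger degrees of freedom. Skip random slopes, since one reading per condition can't separate individual responses from noise.

Difference scores on the complete pairs make a good check and should give much the same answer. Average them within each order group, then average those two means to cancel any period effect. Neither method cancels carryover, so compare the orders at each temperature. A gap only in the cool readings could mean lingering warm acclimation, in which case report the first-period comparison too.

Do check why the three readings are missing. Equipment failure is harmless, but losing animals that struggled in the warm could bias either analysis.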